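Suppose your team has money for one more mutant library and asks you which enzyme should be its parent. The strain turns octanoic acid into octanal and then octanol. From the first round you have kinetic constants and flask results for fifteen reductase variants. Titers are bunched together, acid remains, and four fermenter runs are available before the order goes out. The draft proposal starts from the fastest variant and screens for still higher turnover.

That proposal commits months to a direction nobody has tested. Octanal is reactive. When its production outruns its removal, it damages cells or returns to acid, wasting ATP and NADPH. The leftover acid therefore fits either a sluggish reductase or an overactive one, and flasks may run at too little flux to tell you which.

So use those four runs to find the direction. Retain every variant with healthy growth and a titer near wild type, regardless of acid. Work out v = kcat × S/(Km + S) for several believable substrate concentrations S. Then ferment wild type, your leading flask producer, the slowest variant retained, and one in the largest interval left between their rates. Protect that slow entry, even if it is tenfold less efficient.

If growth and conversion improve as activity falls, screening for turnover could make your strain worse. Support for such reversals is limited, so check by turning expression down. Choose the parent only after replication and fed-batch testing. If feeding stalls production, examine the octanal-reducing enzyme and its cofactor before buying any library.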